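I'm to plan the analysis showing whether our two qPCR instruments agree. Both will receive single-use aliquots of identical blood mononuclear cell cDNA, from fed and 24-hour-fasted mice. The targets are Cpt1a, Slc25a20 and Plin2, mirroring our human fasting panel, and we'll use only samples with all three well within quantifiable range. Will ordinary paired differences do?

Freeze-thaw damage would be the usual concern, but single-use aliquots take care of it.

I do notice markers crossing between species, which can upset expected responses and make a successful treatment seem ineffective. For unknown reasons, fasted mice can show flat Cpt1a and Slc25a20 and reduced Plin2. Labs differ on this, so anyone confirming a fast should check locally for falling Srebf1, Insig1 and Scd1.

My question, though, concerns two readings of identical material. Whatever fasting does to a transcript, both instruments receive the same amount, and the biology cancels on subtraction. I'll keep the panel, take each sample's ΔCt difference between instruments, and report the mean bias and limits of agreement for each gene.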